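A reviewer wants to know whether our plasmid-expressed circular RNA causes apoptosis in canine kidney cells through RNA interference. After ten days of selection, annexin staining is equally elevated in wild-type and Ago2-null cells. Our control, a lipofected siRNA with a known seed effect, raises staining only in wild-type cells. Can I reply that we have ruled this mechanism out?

Your control arrived as a synthetic duplex, whereas your circle is transcribed continuously. Ago2 deletion can disable such duplexes while sparing expressed shRNAs, perhaps because other Argonautes take over. Evidence across labs is inconsistent, so check your cells.

Express two known seed-acting shRNAs and a scrambled hairpin from comparable plasmids under the same ten-day selection. Verify expression and compare staining with negative controls within each genotype. If deletion protects against the shRNAs but not the circle, you have evidence against RNAi. Otherwise, reply that Ago2 is not required and RNAi remains possible, though unproven.

Should the shRNAs stay active, remove Ago1 and Ago3 too, repeat them, measure Ago4, and test another line. Dicer and Drosha knockouts can retain RNAi, so avoid relying on them.

To identify candidate guides, pull down all four Argonautes with T6B peptide and sequence against empty vector. Calculate circle-derived reads of 18–25 nucleotides as a fraction of all reads, extract seed positions 2–7, and test abundant species as siRNAs.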